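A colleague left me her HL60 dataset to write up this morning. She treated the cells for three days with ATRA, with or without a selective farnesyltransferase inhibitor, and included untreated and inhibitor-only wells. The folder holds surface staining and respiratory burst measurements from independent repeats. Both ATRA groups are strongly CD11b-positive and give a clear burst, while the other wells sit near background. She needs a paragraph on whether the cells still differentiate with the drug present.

The obvious route is to answer from the flow plots and the burst assay. I pause only because the drug targets prenylation. I remember that cells held in L-778,123 can lack surface CD11b, burst and nuclear lobes despite strong induction of granulocytic transcripts. Impaired trafficking is the suspected reason for the missing marker. A negative result of that kind would send me to RT-qPCR for the verdict, backed by a one-day pulse and recovery in fresh medium.

But that problem produces false negatives, and her drug-treated ATRA cells are positive. CD11b has plainly reached the membrane, and the oxidase works. There is no missing signal to explain, so the standard analysis will do.

My job is to exclude dead cells and doublets, summarize CD11b intensity for each repeat, and subtract the unstimulated signal from each stimulated burst reading. I'll plot all four conditions, since the inhibitor-only wells show that the response depends on ATRA. Then I'll write that differentiation proceeds with this inhibitor at the dose she tested.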